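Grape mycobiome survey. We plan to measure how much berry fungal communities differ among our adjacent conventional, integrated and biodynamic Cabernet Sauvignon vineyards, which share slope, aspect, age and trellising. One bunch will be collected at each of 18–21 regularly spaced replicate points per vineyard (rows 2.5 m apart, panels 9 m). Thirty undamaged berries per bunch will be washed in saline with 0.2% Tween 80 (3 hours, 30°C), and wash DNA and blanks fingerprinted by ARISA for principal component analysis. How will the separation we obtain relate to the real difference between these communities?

I'll begin on the vine, where fungi reflect sprays, canopy conditions and nearby spore sources. Each farming system occupies one block, so neighbouring bunches may share local influences. Could one patch create an apparent vineyard difference? It would have to cover much of a block, because 18 to 21 spread-out points average over smaller patches. With slope, aspect, age and trellising matched, I expect much of the variation to lie between individual bunches. A broad gradient remains possible, but it would still be a real difference between these communities. It limits what I can say about the cause without invalidating the measurement.

Next the fungi enter the wash. Firmly attached cells and those inside the berry stay behind, and the rest spend three hours at 30°C. Could growth reshape them? It would take several unequal doublings to overturn the profiles. Intact berries release little sugar, saline supplies almost no nitrogen, and although some fungi can use Tween 80, cells coming off a dry skin should spend much of that time in lag. I expect little distortion, provided the berries aren't torn when detached.

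Then the cells become DNA and peaks. Tough spores lyse less well, ribosomal copy numbers vary, rare taxa drop out, and different species can share a spacer length. These biases apply to all three vineyards, so they are more likely to blur distinctions than invent them, while the blanks reveal reagent peaks. Finally, PCA displays the largest sources of variation without using vineyard labels, so some real difference may lie beyond the first two axes.

I therefore expect the separation to be a fair, coarse reflection of real differences among the dominant, washable berry fungi, probably with overlap from bunch-to-bunch variation. I would quantify it from the full profiles and report it as a difference among these three vineyards. Attributing it to farming system in general would require additional independent vineyards.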